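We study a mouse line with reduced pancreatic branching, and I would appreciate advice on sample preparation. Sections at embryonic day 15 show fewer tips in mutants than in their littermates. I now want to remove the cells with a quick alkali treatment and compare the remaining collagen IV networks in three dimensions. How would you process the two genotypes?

Stabilize both before extraction. Unsupported embryonic matrix can crumple however quick the alkali treatment, which could hide or mimic your phenotype. Give each freshly isolated pancreas 5 minutes of room-temperature agitation in the crosslinker EDC, newly dissolved at 5 mM in 0.1 M MES, pH 4.7. Only then rinse and begin acetone, NaOH and DNase. Lobules and basement membranes should survive while the cells wash out. Preservation has been judged only qualitatively, so check each genotype against native tissue and uncrosslinked scaffolds, and verify cell removal before comparing networks.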